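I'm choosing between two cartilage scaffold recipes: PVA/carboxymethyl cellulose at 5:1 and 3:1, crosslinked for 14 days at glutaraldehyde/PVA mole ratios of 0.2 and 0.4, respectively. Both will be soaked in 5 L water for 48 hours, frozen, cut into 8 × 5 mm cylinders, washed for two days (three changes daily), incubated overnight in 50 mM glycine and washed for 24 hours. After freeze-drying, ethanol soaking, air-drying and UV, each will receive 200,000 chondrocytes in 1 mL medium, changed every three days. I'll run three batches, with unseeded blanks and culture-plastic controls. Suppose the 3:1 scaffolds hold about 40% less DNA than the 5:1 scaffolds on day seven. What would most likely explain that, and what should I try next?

The 3:1 recipe has both more carboxymethyl cellulose and twice the glutaraldehyde ratio, so aldehyde toxicity is a natural first suspect. However, a small molecule diffuses out of a wet, porous 5 mm cylinder in roughly hours, and you wash for days with repeated changes, quench with glycine and wash again. Enough free glutaraldehyde to cost 40% of the cells is unlikely to remain. Tethered aldehydes will be more numerous at the higher ratio, but a generous volume of glycine at neutral pH should cap most accessible ones.

Cell retention has much more room to vary. Each cylinder occupies only about 0.25 mL, so most of your 1 mL inoculum sits outside it. Neither polymer offers good attachment sites, and the number of cells retained depends heavily on liquid uptake and trapping in pores. Extra carboxymethyl cellulose adds negative charge and changes pore structure, while heavier crosslinking consumes hydroxyls and restricts swelling. Retaining 15% of the inoculum rather than 25%, for example, would produce your entire difference without any cell death.

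The polymers could also affect DNA recovery or dye response, which unseeded blanks would not reveal. That is less likely to account for 40% after thorough extraction and dilution, and adding a known cell number to each blank before extraction would check it.

Most likely, the 3:1 scaffolds really do hold fewer cells because their structure and surface retain them less well, although this pair cannot separate composition from crosslinking. Next, make both polymer ratios at both glutaraldehyde levels. Seed in roughly 50 to 100 µL, allow two to three hours for attachment before topping up, and move the scaffolds to fresh wells the next day. Measure DNA on days one and seven, count the cells left behind, and include a live/dead stain. A gap already present on day one, with similar growth afterwards, would confirm retention. If you must choose now, take 5:1.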